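Radioactive metal labels are supposed to let a PET scanner follow injected cells around the body. My reading says that dying cells spill the metal, which lodges in bone and suggests that cells have settled there.

CD3 staining is supposed to identify T cells. Yet natural killer cells acquire this protein by contact with activated T cells, and get excluded from their own count. Both signals remain perfectly detectable after leaving their owners.

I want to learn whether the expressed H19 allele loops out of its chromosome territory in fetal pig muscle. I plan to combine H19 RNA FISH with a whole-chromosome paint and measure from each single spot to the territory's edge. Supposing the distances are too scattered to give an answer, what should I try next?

I'd be tempted by sharper imaging, but my RNA could be the spilled metal or the borrowed CD3. Only about a quarter of single H19 spots in this tissue adjoin a locus; the rest have probably moved. RNA outside the territory would look like a chromatin loop, and the paint wouldn't reveal where the gene really was.

My distances would describe only RNA until RNA–DNA FISH showed otherwise. So next I'd secure the RNA signal with tyramide, denature, and add a locus-specific DNA probe, checking for separations beyond about 1 µm. If those are common, I can't simply choose the nearest allele. I'd switch to validated nascent IGF2 RNA to tag the paternal region and, given independent evidence of imprinting, measure looping from the other, presumably maternal, DNA signal.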